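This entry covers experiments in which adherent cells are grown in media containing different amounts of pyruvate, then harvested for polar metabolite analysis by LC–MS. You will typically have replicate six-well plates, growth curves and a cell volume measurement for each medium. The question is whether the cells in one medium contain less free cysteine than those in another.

The usual approach caps thiols with N-ethylmaleimide (NEM), but Cys–NEM reports free plus reversibly bound cysteine. Pyruvate holds cysteine as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC), and even 0.5 mM NEM pulls it back out, which can completely hide a decrease. **Extract without NEM and measure 1DC and 3GC**, the irreversible conjugates cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate.

1. Assign parallel wells to plain extraction, NEM extraction and volume measurement, so both pools can be compared.
2. Make standards by incubating 2.5 mM isotope-labelled cysteine with each triose phosphate separately (1 mM, one hour, 37°C). Quench with ten volumes of NEM solvent: 80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7.
3. Wash cells twice on ice with ice-cold saline to remove medium. Scrape each well into 500 µL of plain 80% methanol, or NEM solvent for total available cysteine.
4. Centrifuge (17,000 × g, five minutes, 4°C) to clear debris, and vacuum-dry 350 µL.
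5. Reconstitute in 40 µL of 80% methanol per µL of cell volume to equalise loading. Vortex and recentrifuge.
6. Reserve an aliquot for 2MTDC, because the standards carry NEM. Spike the rest equally.
7. Run HILIC, monitoring both conjugates ([M+H]⁺ 194.0482), Cys–NEM ([M+H]⁺ 247.0747) and 2MTDC ([M−H]⁻ 190.0180). Match retention and fragmentation to standards, because carboxyethylcysteine is isomeric with the conjugates.
8. Divide each conjugate's area by its standard's and report fold changes. Lower conjugates, higher 2MTDC and undiminished Cys–NEM indicate sequestration.
9. Measure triose phosphates and spent-medium conjugates, because altered glycolysis or export can mimic this fall.

The conjugates accumulate, so they give no concentrations and may miss rapid changes. Evidence is narrow and indirect, so confirm that yours rise across 50–800 µM cystine and fall with 0.5 µM erastin.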